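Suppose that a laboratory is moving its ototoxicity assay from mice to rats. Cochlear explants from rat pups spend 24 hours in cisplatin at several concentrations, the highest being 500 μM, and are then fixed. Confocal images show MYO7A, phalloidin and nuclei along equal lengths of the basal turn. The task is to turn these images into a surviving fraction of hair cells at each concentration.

Dividing treated by control MYO7A counts could report intact cells as dead. To see why, let N be the hair cells present per 100 μm, and p the fraction stained brightly enough to detect. The marker count is M = pN. Since p is about 1 in controls,

M(treated) / M(control) = p × N(treated) / N(control).

This equals survival only if treatment leaves p near 1. In neonatal mouse tissue, a day at 500 μM can push p toward zero while N hardly changes, probably by inhibiting protein synthesis.

We must therefore obtain N independently of p. Count each phalloidin-labeled bundle or cuticular plate that has an intact hair cell nucleus below it, confirming the layer in side views. Then calculate survival as N(treated) / N(control).

The equation also supplies a test, which is needed because rats may respond differently. Calculate p = M/N at the end of exposure and in companion explants after 24 hours without cisplatin. Reversible fading predicts a low p that returns almost to 1 at constant N, with no new cells required.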